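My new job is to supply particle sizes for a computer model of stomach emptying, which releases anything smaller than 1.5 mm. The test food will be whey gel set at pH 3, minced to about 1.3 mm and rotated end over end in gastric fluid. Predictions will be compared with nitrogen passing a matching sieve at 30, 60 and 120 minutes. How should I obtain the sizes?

The model assumes that each object I measure travels alone. That can fail for any material whose pieces cling, because the travelling unit becomes the group. Tidying a sample for the camera then removes the very structure that decides whether it gets through.

This acid-set gel is sticky. About a fifth can remain on such a sieve through the first hour or so, probably in clumps that tumbling doesn't break, whereas pH 5 mince of the same fineness all passes. Sizes from fresh or diluted mince would make the model empty too early, and we might invent a delay constant to repair it.

The input I need is the size in undisturbed digesta. I'll allot separate imaging and sieving tubes to each time. Each imaging tube will be eased into a wide dish and photographed at once, undiluted, then tilted to identify joined pieces. With watershed splitting off, I'll calculate d = 2√(area/π) per clump and the share of area above 1.5 mm. A dispersed photograph comes afterwards. Since this method is unvalidated, I'll pilot it against sieve passage before handing over any sizes.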